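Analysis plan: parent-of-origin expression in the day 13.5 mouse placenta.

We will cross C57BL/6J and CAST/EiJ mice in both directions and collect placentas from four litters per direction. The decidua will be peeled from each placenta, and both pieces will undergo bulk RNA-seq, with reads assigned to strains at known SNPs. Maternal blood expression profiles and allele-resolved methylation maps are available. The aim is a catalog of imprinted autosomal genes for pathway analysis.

A hasty catalog would count genes from maternal interface cells as imprinted. These cells stay on the placenta during peeling yet form little of the decidual reference, so their genes remain undercorrected even when global ratios reach 50:50.

For screening, bias will be the CAST allele's share when maternally inherited minus its share when paternally inherited. We will subtract c × r, where r is decidual over placental expression and c is the slope of bias against r among presumed biallelic genes. Candidates need a significant, replicated absolute bias of at least 0.4 and r no greater than 3. Novel maternal candidates must also lack blood enrichment and reach 0.7 under our highest c.

Passing that screen will not admit a novel maternal gene to the catalog. We will map its RNA in situ, treating expression in maternal cells beside invasive trophoblast as invalidating the bulk evidence, whether or not trophoblast also stains. Admission will require bias in allele-resolved single cells with confirmed fetal genotypes.

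Genes lacking this evidence will be listed separately as unresolved and withheld from pathway analysis. Paternal calls are exempt because maternal RNA cannot create paternal bias.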